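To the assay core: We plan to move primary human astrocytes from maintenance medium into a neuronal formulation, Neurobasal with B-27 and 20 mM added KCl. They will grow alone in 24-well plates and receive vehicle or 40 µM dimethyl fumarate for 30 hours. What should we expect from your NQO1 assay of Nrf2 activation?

Reply: Changing a sample's environment before stimulating it raises the possibility that it will have responded before you dose it. Maltose-binding protein from mammalian cells, for example, can ignore added maltose, probably because it has already closed around a host molecule.

For that kind of masking, your medium would have to use up most of the available response. Advanced DMEM/F12-based neuronal medium can do so, raising astrocytic Nrf2 until Keap1-directed activators add nothing in co-culture. Your formulation, however, is the first alternative we would recommend. With astrocytes alone, it shifts the baseline little and dimethyl fumarate still works.

Expect NQO1 activity to rise over vehicle. Run the plates as described and send us the lysates.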